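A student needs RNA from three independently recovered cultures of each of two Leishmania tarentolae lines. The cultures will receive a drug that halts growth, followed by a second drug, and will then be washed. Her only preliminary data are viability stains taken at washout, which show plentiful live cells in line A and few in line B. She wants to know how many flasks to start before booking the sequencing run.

**Can she start fewer flasks of A?**

Not on this evidence. Arrested cells can exclude dye yet never divide, while a few competent cells can repopulate B.

**What should she measure first?**

She should pilot each line on the exact schedule and estimate p, the fraction of independent washed cultures regrowing by her deadline.

**How does that determine the flask number?**

She chooses n so that P[Binomial(n, p) ≥ 3] reaches her required confidence. If p were 0.25, she would need 20 flasks for 90% confidence.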